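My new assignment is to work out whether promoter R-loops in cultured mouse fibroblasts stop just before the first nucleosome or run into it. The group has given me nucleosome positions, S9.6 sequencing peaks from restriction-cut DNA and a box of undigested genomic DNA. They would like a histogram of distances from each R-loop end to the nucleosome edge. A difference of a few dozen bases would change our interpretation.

Those peaks came from restriction fragments, so my histogram would largely measure distances to restriction sites. I need new libraries from DNA treated with mung bean nuclease, starting at 5 U per 100 µl overnight at 37 °C and titrating for our material. It strips away the displaced strand and cuts junctions while mostly preserving hybrids for pulldown.

I won't swap in S1, whose shifted boundaries and poorer strand-specific maps could suggest a false gap or overlap. After checking a known synthetic junction, I'll measure distances from read-start pileups, treating them as population averages.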